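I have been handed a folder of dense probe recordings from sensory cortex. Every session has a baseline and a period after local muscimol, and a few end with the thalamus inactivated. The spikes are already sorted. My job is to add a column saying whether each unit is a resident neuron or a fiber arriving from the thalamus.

I can't just mark every big drop as cortical, because thalamic fibers may lose around 80% as well. What matters is whether a unit keeps going when its neighbors have practically stopped. I'll compare after/before rate ratios locally, then inspect the averaged waveforms for a slow second peak spread over many channels. Units with both signs get "putative thalamic," and conflicts stay blank. Losing the remaining spikes during thalamic inactivation will be my confirmation. Since labs disagree about this effect, I should check it in those sessions first.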